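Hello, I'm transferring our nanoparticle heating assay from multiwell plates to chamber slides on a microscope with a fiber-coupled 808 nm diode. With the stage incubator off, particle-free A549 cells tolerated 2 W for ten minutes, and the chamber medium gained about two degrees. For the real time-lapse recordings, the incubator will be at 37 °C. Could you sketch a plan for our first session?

Spend that session retesting power on particle-free cells at 37 °C, using 0, 0.2, 0.4, 0.6, 0.8 and 1 W in the final chambers for ten minutes. Treat 2 W as harmful, since tolerance can shrink three- to fivefold with the incubator on. A two-degree rise in the medium cannot guarantee safety for cells under the beam. Compare next-day viability and counts with equally warmed, unlit chambers, and work below the first decline. That factor has little supporting evidence across instruments, so let your slides set the limit.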